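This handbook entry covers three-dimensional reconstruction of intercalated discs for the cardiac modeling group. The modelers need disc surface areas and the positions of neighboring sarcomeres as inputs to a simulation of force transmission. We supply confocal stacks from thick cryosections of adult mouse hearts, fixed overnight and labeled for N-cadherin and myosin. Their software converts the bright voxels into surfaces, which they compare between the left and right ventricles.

Each stack arises from antibodies diffusing into fixed muscle and binding whatever epitopes remain accessible. Weak labeling becomes holes in the reconstructed surface, and shrinkage becomes false geometry. The fixative therefore matters most.

1. **Use 3% glyoxal in PBS, leaving out acetic acid and ethanol.** Overnight paraformaldehyde (PFA) gives faint discs, and borrowing an acidified glyoxal recipe can leave them equally faint. The strong brain formulation, 9% glyoxal/8% acetic acid, also shrinks fibers and destroys sarcomere staining.
2. **Calculate stock as final volume × 3 ÷ stock percentage.** For 80 mL, combine 6 mL of 40% glyoxal with 74 mL PBS. Log the pH so batches can be compared, and keep the solution dark at 4°C for at most a month.
3. **Perfuse the left ventricle with PBS, then fixative.** This clears blood and distributes fixative throughout the wall. Immerse overnight at 4°C.
4. **Wash, then use 15% and 30% sucrose, overnight each.** This limits ice damage before freezing and sectioning.
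5. **Permeabilize for one hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20.** This helps antibodies enter. Then block and stain.
6. **Validate contrast before collecting the series.** The evidence is limited, and some targets gain nothing. Divide profile peaks by valleys, comparing with 15-minute and overnight PFA, since the latter alone sets a low bar. Test any additive separately.
7. **Inspect the structure.** Widened gaps in eosin-stained sections suggest shrinkage, and myosin tracing the plasma membrane suggests artifact. Either would mislead the model.
8. **Plot intensity against depth.** Even with glyoxal, expect myosin signal to halve within roughly 5 µm. Reconstruct only the depth that remains clearly labeled, and flag discs extending beyond it so that fading is not read as a smaller surface.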